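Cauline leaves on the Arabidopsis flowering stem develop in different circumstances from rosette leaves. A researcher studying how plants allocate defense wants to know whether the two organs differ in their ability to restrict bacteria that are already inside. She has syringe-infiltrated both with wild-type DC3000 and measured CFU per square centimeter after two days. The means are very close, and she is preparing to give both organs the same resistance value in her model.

A bacterial count reflects only the defense that remains after the bacterium has interfered with it. As a rough model, write

mean log₁₀ CFU/cm² = I + G − (1 − s)R.

Here I is the initial log density, G is unrestricted growth, R is the tissue's resistance, and s is the fraction suppressed. When I, G and s are shared, the cauline minus rosette difference is

D = (1 − s) × [R(rosette) − R(cauline)].

As s approaches one, D approaches zero whatever the true gap. More replication cannot recover a fully suppressed difference, so the essential move is to reduce s. Coronatine probably contributes to s by damping salicylic acid defenses. That would explain why young and mature leaves can carry equal wild-type populations although a coronatine-deficient (cor−) mutant grows more in young ones. The procedure follows from these terms.

1. To vary s, test an existing cor− strain alongside its parent, treating cor− as primary.
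2. To limit other variation, take both organs from the same plants and use full-sized, nonsenescent leaves.
3. To equalize I, infiltrate at OD600 0.0002 in 10 mM MgCl₂ and compare day-zero counts.
4. After 48 hours, gather eight samples per organ and strain, each containing four discs from different leaves. Do three independent experiments, adjusting replication from a pilot.
5. Estimate D and its confidence interval for each strain, then test the organ × strain interaction.

If D is positive for cor− and near zero for wild type, rosette leaves have extra resistance that the wild type overcomes. A negative cor− value points to cauline leaves instead.

Reports on leaf age disagree, and the extension to cauline leaves is only plausible. Check it by measuring PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole. If salicylic acid responsiveness is involved, the more resistant organ should respond more strongly.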